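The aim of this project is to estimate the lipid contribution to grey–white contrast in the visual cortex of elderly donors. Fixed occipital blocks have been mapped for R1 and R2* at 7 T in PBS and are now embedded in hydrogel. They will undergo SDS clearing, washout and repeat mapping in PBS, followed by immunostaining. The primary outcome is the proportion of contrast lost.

Because clearing can expand tissue volume about threefold, PBS measurements alone could count dilution as lipid loss. Before staining, we will therefore add a scan in 47.5% 2,2′-thiodiethanol (TDE), once rates are stable and grey and white volumes are near baseline. With C defined as the white-minus-grey rate, we will report 1 − C(after)/C(baseline) for each rate in both PBS and TDE. Partial recovery is anticipated, but support is limited and its size will be measured here. Medium vials and iron and lipid stains will inform interpretation, as neither outcome is lipid-specific.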